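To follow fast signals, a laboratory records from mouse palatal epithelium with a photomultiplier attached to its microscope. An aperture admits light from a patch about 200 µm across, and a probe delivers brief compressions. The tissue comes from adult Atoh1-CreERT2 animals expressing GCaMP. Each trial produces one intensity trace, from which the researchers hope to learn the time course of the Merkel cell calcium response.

Light from different cells adds together at a detector, so the measured change is ΔF = ΔF(Merkel) + ΔF(other). Assigning it to Merkel cells requires the other cells to be either unlabeled or unresponsive.

Neither assumption is safe. Other oral epithelial cells respond to compression, sometimes in spreading waves, and they can carry most of the Atoh1-CreERT2 label. The second term may thus dictate the whole time course, and one summed trace cannot separate the two.

It follows that the unwanted term must be removed before recording. Choose VGLUT3-Cre, whose labeled palatal cells are nearly all Merkel cells. Verify this with GFP and keratin 8 antibodies, computing S = doubly stained area/GFP-stained area. Attribution needs S near one. Measure S for the existing line as well, since its poor selectivity is not established across reporters and dosing schedules.

Then narrow the aperture to one cell body of about 10 µm, or use a camera, and calculate background-corrected ΔF divided by baseline for each cell. In gingiva, that cell must belong to a cluster.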